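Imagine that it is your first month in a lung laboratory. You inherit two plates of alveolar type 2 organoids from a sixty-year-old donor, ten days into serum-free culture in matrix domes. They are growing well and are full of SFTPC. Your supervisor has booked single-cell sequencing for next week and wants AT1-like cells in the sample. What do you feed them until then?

Many of you will say to remove the Wnt activator and growth factors, then activate YAP with a LATS inhibitor. That gives beautiful marker staining. But adult organoids treated that way can become tight, vacuolated balls that you cannot separate without damaging the cells, and you need those cells alive.

So keep every ingredient of the expansion medium and simply add the inhibitor. AGER still switches on, and the organoids keep growing. Try TRULI at ten micromolar for seven days, feeding every two or three.

On harvest day, be patient. Untreated organoids come apart in two to four minutes of warm TrypLE, but these may take thirty. Pipette and look every four minutes, and quench with cold medium once most cells are single.

You will get a mixture, with AT2 cells remaining and most AGER-positive cells only partway to AT1.

The case for better health rests on observation, without firm viability figures, and on medium containing heregulin-1. So digest a spare dome first and count the live AGER-positive singlets.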